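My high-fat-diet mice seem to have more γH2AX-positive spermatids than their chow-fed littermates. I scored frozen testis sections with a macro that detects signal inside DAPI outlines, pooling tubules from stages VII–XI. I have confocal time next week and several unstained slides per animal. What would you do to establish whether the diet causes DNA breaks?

I would use that session to learn whether the signal belongs to chromatin. Some γH2AX staining may come from cross-reaction with the acrosome. This has not been established, and labs' findings in round spermatids conflict, so let your own slides decide. Leaving out the primary or admiring sex bodies cannot expose off-target binding.

1. Combine γH2AX and DAPI with peanut agglutinin at approximately 5 µg/mL. Prepare single-stain controls and scan channels sequentially, about every 0.3 µm in depth.
2. Stop pooling stages. Steps 9–12 have physiological γH2AX, so unequal sampling alone could produce your result.
3. Search individual planes from chow-fed mice for γH2AX shaped like the acrosome, especially at stages VIII and X–XI.
4. For affected stages only, have the macro expand the lectin mask by the measured blur and remove it from the nucleus.
5. Rescore foci in round cells and background-subtracted mean intensity in elongating cells, step for step.
6. If you masked, compare each mouse with no mask and a wider one, reporting lost volume and unscorable cells by diet.

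Back any surviving difference with TUNEL and a second γH2AX antibody.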